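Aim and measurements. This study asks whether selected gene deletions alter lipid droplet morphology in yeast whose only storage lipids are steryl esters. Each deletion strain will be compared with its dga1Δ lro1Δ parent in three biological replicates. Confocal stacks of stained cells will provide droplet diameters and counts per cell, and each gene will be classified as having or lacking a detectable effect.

The primary comparison will use cultures grown for 24 hours at 37°C, which boosts steryl ester storage and droplet abundance. Standard 30°C cultures will serve only as a reference, because their few, small droplets make even seipin deletion appear minor and favor false negatives.

We will compare entire diameter distributions, since tiny and supersized droplets can cancel in an average. A classification of "no detectable effect" requires viable stationary cultures, more parental droplets at 37°C, and an unmistakable sei1Δ phenotype. It will remain provisional, because the added sensitivity is established only for seipin complex mutants.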